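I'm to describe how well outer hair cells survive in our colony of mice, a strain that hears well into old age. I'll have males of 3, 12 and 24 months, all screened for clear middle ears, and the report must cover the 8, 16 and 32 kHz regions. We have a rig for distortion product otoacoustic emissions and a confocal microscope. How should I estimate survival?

Middle ear disease is the usual worry in old animals, but the screening covers that.

Emissions would be quickest, though I'd be inferring the number of contributors from their pooled output. If a fraction of them can drive an output to its ceiling, the rest can vanish unnoticed. Bacterial sensor kinases do this: a badly weakened mutant still gives a full reporter response in cells, and the damage appears when the purified enzyme is assayed.

My emission would be that reporter. Surviving cells may be enough to sustain it, or cells nearer the base may contribute. The reason is unsettled, but my error would be to overstate survival.

In old, well-hearing mice, nearly youthful emissions can coexist with half to three quarters of the outer hair cells missing at the matching place. Loss can begin at the apex, so 8 and 16 kHz are where I should trust them least.

I'll therefore keep the cochleae from the recorded ears and label whole mounts with phalloidin and myosin VI antibody. I'll count outer hair cells per 100 micrometres from apex to base, including all three places and adding fields where loss is patchy. Survival will be each older density as a percentage of the mean three-month density at that place.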